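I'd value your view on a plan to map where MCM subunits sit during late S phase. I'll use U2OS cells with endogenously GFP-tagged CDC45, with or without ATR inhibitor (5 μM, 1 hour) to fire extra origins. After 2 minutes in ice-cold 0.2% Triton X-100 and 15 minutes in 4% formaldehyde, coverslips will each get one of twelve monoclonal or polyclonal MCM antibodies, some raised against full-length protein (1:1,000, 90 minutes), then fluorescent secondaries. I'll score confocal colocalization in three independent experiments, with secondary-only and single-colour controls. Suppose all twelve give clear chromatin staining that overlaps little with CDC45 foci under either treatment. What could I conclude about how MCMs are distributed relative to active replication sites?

I'm comparing MCM staining at forks with staining elsewhere, which assumes that antibodies reach both populations equally. Yet dormant MCM double hexamers are relatively exposed, while active MCM is surrounded by CDC45, GINS, polymerases and other partners, all crosslinked by formaldehyde. CDC45-GFP needs no antibody, so it escapes this bias.

Would twelve antibodies cancel the error? Polyclonals help when one epitope is hidden, but all twelve face the same crowded complex, and strong staining elsewhere only validates them against the accessible pool. ATR inhibition adds more equally crowded replisomes. Masking could plausibly remove most of the fork signal.

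I also expect dormant MCMs to greatly outnumber active ones, which lowers overlap, although that excess shrinks by late S phase. Crucially, CDC45 at a working fork is bound to MCM2–7, so those foci must contain MCM.

I would conclude only that antibody-accessible MCM lies mostly away from CDC45 foci. I could not infer that MCM is absent from replication sites or estimate its share there, and masking probably contributes. To map it, I would tag an endogenous MCM subunit with Halo or a red fluorescent protein and compare direct fluorescence with antibody staining at CDC45 foci in the same cells.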